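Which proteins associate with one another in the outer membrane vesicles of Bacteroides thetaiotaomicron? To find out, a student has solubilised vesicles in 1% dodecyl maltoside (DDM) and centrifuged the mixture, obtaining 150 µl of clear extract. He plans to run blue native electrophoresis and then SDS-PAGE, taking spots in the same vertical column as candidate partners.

**Why might direct loading hide partners?**
Even clear extracts can smear, obscuring alignment. Solubilised lipid, which remains after centrifugation, is the suspected cause.

**What should he do before adding dye?**
He should reserve 50 µl, dilute the remaining 100 µl with 900 µl of cold native buffer containing 0.5% DDM, and reconcentrate to 100 µl on a 100 kDa ultrafilter.

**How will he know whether it helped?**
The evidence is limited, so he should compare equal protein amounts of washed and reserved extract, looking for tighter, vertically aligned spots.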